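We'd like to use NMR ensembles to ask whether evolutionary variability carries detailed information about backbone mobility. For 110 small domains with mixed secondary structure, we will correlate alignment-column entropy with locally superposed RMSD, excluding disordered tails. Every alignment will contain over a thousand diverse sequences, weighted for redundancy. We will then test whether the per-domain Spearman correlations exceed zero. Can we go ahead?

Noisy entropy estimates are the usual complaint, but your alignments are deep enough to put that aside.

Both of your quantities, though, may follow the same simple division of the data. Two things that are high in one category and low in another will correlate without any closer connection. Loops generally vary more across NMR models, and they often evolve faster too. I would therefore suspect that a positive result partly reflects entropy marking loops, which you would misread as detailed information about mobility.

You are effectively treating entropy as a flexibility predictor, so it should have to outdo a ranking of predicted coil over strand over helix. Assign those states 3, 2 and 1 from sequence, and correlate them with the same RMSD values, averaging tied ranks. Read the scores against a practical upper reference of roughly 0.7, which you can check on your trimmed domains with CABSflex. Make the main test a Wilcoxon signed-rank test of the per-domain differences between entropy and the rule, but also run partial correlations controlling for secondary structure, since entropy could lose as a predictor yet still carry information that the rule lacks.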